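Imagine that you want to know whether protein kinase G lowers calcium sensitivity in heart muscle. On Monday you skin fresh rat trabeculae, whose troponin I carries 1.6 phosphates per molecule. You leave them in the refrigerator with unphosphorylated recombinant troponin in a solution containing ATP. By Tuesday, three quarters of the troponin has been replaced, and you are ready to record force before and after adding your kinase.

What is your starting phosphorylation? Dilution says a quarter of 1.6, or 0.4. You could actually be nearer one. The likely explanation, although nobody has identified the enzyme, is that retained kinases phosphorylate the newcomer overnight without any added cAMP. Part of the response you want has then already happened.

Inhibitors cannot erase native phosphate, and anything you remove on Monday can come back. So you dephosphorylate on Tuesday.

Rinse three times in rigor buffer to remove ATP, and three more with EGTA omitted and 1 mM MnCl₂ added. Apply 3,000 units/mL lambda phosphatase in that solution for an hour at room temperature. After three ten-minute washes in relaxing solution, set sarcomere length and take your baseline straight away. Use Phos-tag blots to confirm less than 0.1 phosphate per molecule, including in a time-matched control without kinase.

Now add protein kinase G, comparing each trabecula with itself. Remember that you have stripped other myofilament proteins too, so any response may involve several of them.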